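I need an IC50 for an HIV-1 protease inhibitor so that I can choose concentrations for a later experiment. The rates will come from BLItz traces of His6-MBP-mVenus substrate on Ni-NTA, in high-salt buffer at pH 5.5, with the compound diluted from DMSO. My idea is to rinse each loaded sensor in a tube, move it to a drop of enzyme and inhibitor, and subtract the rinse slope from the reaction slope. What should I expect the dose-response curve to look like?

With that subtraction, I should expect the inhibitor to look more potent than it is. These substrates lose signal during a first tube wash, but the loss stops in a following drop wash. I would be subtracting more drift than the reaction contains.

If the true cleavage rates are v with inhibitor and v0 without it, and I subtract an excess d, my apparent remaining activity becomes (v − d)/(v0 − d). As long as d is below v0, this reaches one half at too low a dose and turns negative at full inhibition. Forcing the curve's bottom to zero would hide the symptom and leave the bias.

The flattening might reflect rebinding in the drop or the earlier departure of loose protein, so I will adopt the complete sequence.

1. I will load 14 µM purified substrate for 60 seconds in a 4 µL drop.
2. I will wash for 60 seconds in a 250 µL tube.
3. I will wash for 30 seconds in a 4 µL drop of reaction buffer.
4. I will add a wash with matching DMSO, keeping its concentration equal at every dose.
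5. I will record proteolysis in a 4 µL drop, and fit the initial slope without the transfer jump.
6. I will put a buffer blank, fully inhibited protease and uninhibited protease through identical steps.

I expect a nearly flat trace with fully inhibited protease and a clear fall with active protease. If the controls decline in drops, I will subtract the matched blank. Using positive numbers for signal loss, remaining activity is (sample rate − blank rate)/(uninhibited rate − blank rate).

That curve should run from about one down to about zero. I will leave the rinse slope out of the calculation, confirm that the fully inhibited control sits with the blank, and then fit the IC50 that sets my later doses.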